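When the time allowed for a test is set by its quickest subjects, slow ones are recorded as unable to pass it.

Toxoplasma survival is measured by the holes that parasites clear in a sheet of host cells. Under the drug atovaquone, a mitochondrial DNA repair mutant can leave no holes after the usual week. Many parasites are nevertheless alive, and their holes appear by about day twelve.

Frog oocytes injected with RNA for an ion channel are normally tested two or three days later. Polycystin-2 looks silent then, but produces current after about a week, possibly because it builds up slowly at the surface. The two cases share an error of timing, whatever their mechanisms.

Exercise

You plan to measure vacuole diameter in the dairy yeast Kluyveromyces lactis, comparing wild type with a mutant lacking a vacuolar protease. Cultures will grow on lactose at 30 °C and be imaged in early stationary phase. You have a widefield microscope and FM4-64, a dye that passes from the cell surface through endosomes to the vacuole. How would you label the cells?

Solution

The label, like a hole or a current, takes time to appear, and standard protocols time it in healthy, growing cells. These cells are older, and one strain is impaired. If their dye is late, endosomes could be measured as tiny vacuoles, pulling the mean diameter down.

In Saccharomyces cerevisiae, a 30-minute chase serves in log phase, but early stationary phase calls for about 3 hours. The hydrolase mutants pep4Δ and atg15Δ often remain incompletely labelled even then. Nobody knows why, so in K. lactis this is a suspicion to test.

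Start with 2 µM dye for 5 minutes, using spent medium throughout. Sample each strain at 0.5, 3, 4 and 5 hours, comparing rims with transmitted light images. A delay should show as dots giving way to rims. Choose each strain's earliest reliable time, and stagger staining so that culture ages match at imaging.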